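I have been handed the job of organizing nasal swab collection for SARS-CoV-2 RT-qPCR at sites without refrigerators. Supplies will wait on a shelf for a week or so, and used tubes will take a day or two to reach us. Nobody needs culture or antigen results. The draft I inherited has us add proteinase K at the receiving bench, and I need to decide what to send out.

What protects the RNA on the road? Nothing in this draft stops nasal RNases, and we would be uncapping infectious samples too. The protease should therefore be waiting for the swab. My instinct says it will die in plain water, but it actually stays usable for around a fortnight.

I will send 1 mL of nuclease-free water with 0.4 mg/mL proteinase K, allow three days until processing, and heat tubes sealed (37°C, then 75°C, 30 minutes each) before extraction. Since the evidence is slim, I must first verify inactivation, stability at our transport temperatures and agreement between paired patient swabs.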